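How far can a marker's reputation be trusted? In fly embryos, Eagle traditionally identifies four neural stem cells per half-segment. The thorax has a fifth, positioned so that anyone working from the abdominal map picks the wrong cell. A list of marked cells can be incomplete outside the territory where it was checked.

**Exercise**

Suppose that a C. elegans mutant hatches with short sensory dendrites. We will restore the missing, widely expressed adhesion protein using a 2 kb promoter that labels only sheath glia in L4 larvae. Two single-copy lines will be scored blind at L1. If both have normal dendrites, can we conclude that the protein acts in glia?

**Solution**

An identifier is again being carried beyond its survey, where it may capture additional cells. The L4 pattern is the abdominal map, the embryo is the thorax, and an embryonic neuron using the promoter would be the fifth cell. Its contribution would be wrongly awarded to glia.

For this promoter, that is only a possibility. There is precedent, however: the "excretory-specific" pgp-12 and glt-3 promoters are active in other embryonic tissues, so their rescue of a hatching defect cannot establish autonomy.

Image a single-copy reporter for the same 2 kb in whole embryos, before and throughout dendrite extension. If other cells express it, screen database candidates for a cleaner driver and repeat the rescue. Meanwhile, describe the result as consistent with glial action, with other embryonic tissues not excluded.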